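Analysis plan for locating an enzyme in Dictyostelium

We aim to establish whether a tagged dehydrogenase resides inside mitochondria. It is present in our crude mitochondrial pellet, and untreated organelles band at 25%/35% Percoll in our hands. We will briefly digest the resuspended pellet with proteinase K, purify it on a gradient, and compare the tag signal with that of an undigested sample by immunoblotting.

We will place 50% Percoll beneath both gradients and blot the 35%/50% interface as well as the usual one. Digestion can make intact mitochondria band denser, probably by releasing adhering light membranes. Sampling only 25%/35% could then make a protected enzyme appear digested.

In each fraction, we will assess the tag relative to a matrix marker, alongside contaminant markers and an intermembrane-space integrity control. The downward shift is known from one Acanthamoeba strain and may be smaller or absent in Dictyostelium, so marker distribution will determine which fractions we compare.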